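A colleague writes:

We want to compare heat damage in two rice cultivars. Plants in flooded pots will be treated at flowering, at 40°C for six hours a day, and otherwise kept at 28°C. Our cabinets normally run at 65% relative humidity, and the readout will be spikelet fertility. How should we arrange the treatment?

The expert answers: Repeated heating in unsaturated air raises the question of whether water loss will outpace uptake. In young hydroponic seedlings kept near 42°C for days, it probably does, and survival then partly measures water retention. That depends on a water deficit building until the shoots dry out.

Your plants are flowering, and get only six hot hours daily. Rice on that regime loses fertility without wilting, so lethal shoot drying is not what you will be scoring. Use your normal humidity for both cultivars. Tag panicles at the same stage, time the heat to cover flower opening, randomise the pots, and compare the percentage of filled spikelets with that of each cultivar's unheated controls.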